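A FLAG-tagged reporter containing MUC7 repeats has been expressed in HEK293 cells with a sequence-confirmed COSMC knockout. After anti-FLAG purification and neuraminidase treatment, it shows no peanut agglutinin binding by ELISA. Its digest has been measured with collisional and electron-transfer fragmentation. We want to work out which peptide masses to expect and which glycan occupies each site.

Most people would first calculate M = P + 203.0794n, where P is the bare peptide mass and n counts GalNAc residues. That assumes no GalNAc is ever extended.

Consider how the glycans arise. Transferases attach GalNAc, giving Tn, and C1GALT1 adds galactose, giving core 1. COSMC only helps C1GALT1 fold. Some synthase might fold without it, although that explanation is untested, and a small amount of product could escape the ELISA.

If k of the n sites gain galactose, each adds 162.0528 Da:

M = P + 203.0794n + 162.0528k = P + 203.0794(n − k) + 365.1322k.

The first formula misses every molecule with k above zero and so exaggerates uniformity. The second dictates the search: allow variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), in any combination, on all serines and threonines.

Findings vary among laboratories, so establish k from your own spectra. Look for the disaccharide ion at m/z 366.140, and locate the glycans with electron-transfer fragments, leaving unresolved positions ambiguous. To force k to zero, disrupt C1GALT1 itself and verify the resulting protein.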